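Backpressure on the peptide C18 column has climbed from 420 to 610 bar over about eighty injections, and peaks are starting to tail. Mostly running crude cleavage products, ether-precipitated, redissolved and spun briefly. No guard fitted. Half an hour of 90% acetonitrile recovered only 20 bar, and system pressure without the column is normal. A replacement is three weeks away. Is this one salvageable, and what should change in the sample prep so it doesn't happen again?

There's a fair chance of saving it. The likeliest cause is resin fines or precipitate on the inlet frit, followed by aggregated peptide and cleavage residues on the column head.

If the manufacturer permits backflushing, reverse it and run to waste, bypassing the detector, at a quarter to half of normal flow. Use about 20 column volumes each of 10% acetonitrile, 50% acetonitrile with 0.1% TFA, and 75% isopropanol at 40 to 50 °C, watching the pressure. Otherwise, wash forwards. Peptides often dissolve better in these mixtures than in 90% acetonitrile.

A quick pressure drop on reversal points to particles, while gradual recovery suggests deposits. If it stays high, try several injections of DMSO. Then check a standard in the normal direction. Persistent tailing or splitting suggests a void, which washing won't fix, so borrow a column or ask for a demo one.

For future samples, filter off the resin carefully, wash the pellet three times with cold ether and dry it. Dissolve, dilute to about 0.5 mg/mL in something close to the starting mobile phase, and let it stand for 15 minutes so that anything insoluble drops out beforehand. Spin for ten minutes at about 15,000 g and filter through 0.2 µm hydrophilic PTFE. Fit a guard now, and end every gradient with a strong wash.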